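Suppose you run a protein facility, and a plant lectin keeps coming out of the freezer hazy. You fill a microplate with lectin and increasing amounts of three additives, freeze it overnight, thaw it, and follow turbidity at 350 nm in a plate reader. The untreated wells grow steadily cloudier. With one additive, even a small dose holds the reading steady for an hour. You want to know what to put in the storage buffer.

Ask yourselves when the reader started watching. It started after the freezer had done its damage. Turbidity is scattering, so large particles dominate it. If the lectin has already clumped and the additive only stops the clumps growing, you get a level line with almost nothing left in solution.

So freeze the series again in tubes, thaw, centrifuge, and read the supernatant's protein absorbance at 280 nm. Call that A, and call the never-frozen reading A₀. The fraction lost is 1 − A/A₀. Use an ultracentrifuge if you can, because a benchtop spin may leave aggregates behind. The dose you want brings that loss to zero.

How widely should you search? For sugars, polyols and cyclodextrin, go from well below 1 mM to tens or hundreds of millimolar. Keep polysorbate 80 around 0.2–0.8 mM. Small doses really do help some proteins, but full protection can take tens of times the dose that levels the line. Your plate's apparent loser may even win. Until you spin, you don't know.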